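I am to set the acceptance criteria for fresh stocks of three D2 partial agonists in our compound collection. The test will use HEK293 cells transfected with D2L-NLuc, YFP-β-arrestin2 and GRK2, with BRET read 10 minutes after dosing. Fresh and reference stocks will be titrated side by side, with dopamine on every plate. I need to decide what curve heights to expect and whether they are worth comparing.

A rushed set of criteria could demand the wrong heights by treating all D2 BRET assays as interchangeable. The one to be wary of measures Gβγ release from GαoA with the receptor overexpressed. Even a very weak agonist can top out alongside dopamine there, and matching heights would then tell me little about my stocks. Since that shows up differently in different labs, I would run aripiprazole against dopamine before writing criteria for such an assay.

What does our pair actually report? The donor is on D2L and the acceptor is on β-arrestin2, with GRK2 added. That is arrestin recruitment, where partial agonists keep distinct plateaus, from roughly a tenth of dopamine's upward. Intermediate heights are the right expectation, and differences between them are informative.

I can therefore use the standard analysis. I will subtract vehicle, fit the curves and scale each maximum to dopamine on the same plate. I will expect submaximal plateaus for all three, and accept a fresh stock when its maximum and potency agree with its reference within our replicate variation.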